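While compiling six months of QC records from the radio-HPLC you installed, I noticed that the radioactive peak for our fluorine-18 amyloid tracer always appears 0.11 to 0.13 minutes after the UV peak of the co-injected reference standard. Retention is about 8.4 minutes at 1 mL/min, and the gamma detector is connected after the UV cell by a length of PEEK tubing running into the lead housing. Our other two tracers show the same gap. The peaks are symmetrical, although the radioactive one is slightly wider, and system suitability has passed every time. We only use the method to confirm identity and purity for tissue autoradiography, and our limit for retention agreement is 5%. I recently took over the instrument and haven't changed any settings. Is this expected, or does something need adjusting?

This is expected, and nothing needs adjusting. The sample passes through the UV cell first and takes a few seconds to reach the gamma detector. At 1 mL/min, your gap corresponds to 110 to 130 µL between the detection points, which is reasonable for that arrangement.

The same delay across three tracers and six months is just what a fixed volume produces. It amounts to about 1.4% of the retention time, comfortably within your 5% limit. The slightly wider radioactive peak is also normal, because the band spreads in the tubing and the gamma detector usually views a larger volume and averages its counts.

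For your records, I would do the following:

- Note the usual offset of 0.12 minutes at 1 mL/min in the method, so the next operator or a reviewer has the explanation.
- State whether reported retention times are corrected. Your software may offer a detector delay setting, but you don't need it to meet your limit.
- Measure the offset again if you replace the tubing or change the flow rate. At 0.5 mL/min, for example, it should double to about 0.24 minutes.

Your existing results stand, and you can keep using the method as it is for your autoradiography batches.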